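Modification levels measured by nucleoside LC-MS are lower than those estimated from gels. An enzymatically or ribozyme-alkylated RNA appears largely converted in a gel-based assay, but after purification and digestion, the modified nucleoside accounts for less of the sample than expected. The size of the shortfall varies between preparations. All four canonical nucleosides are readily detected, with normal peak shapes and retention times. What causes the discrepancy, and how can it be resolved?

A variable shortfall most likely means that the modified nucleoside is being selectively lost during workup. Normal canonical peaks do not establish its recovery.

1. The modification may be decomposing. N7-alkylpurines can ring-open or depurinate, while N1-alkyladenosines rearrange to N6 isomers in base. Look for +18 Da products, free base, or the same mass at another retention time. Elute cold and digest near neutral pH. N3-alkyladenosines can ring-open and then deformylate during gel purification, ending 10 Da below the expected adduct, so extract all three masses. Propargyl can convert essentially completely, methyl and allyl partly. The deformylated product is easily missed at 260 nm.
2. Hydrophobic nucleosides may stick to enzyme-removal filters or plastic. Compare filtered and unfiltered portions, then change the membrane or rinse it with aqueous methanol.
3. Digestion may stall at the modification. Search for modified dinucleotides, and follow nuclease P1 with snake venom phosphodiesterase and phosphatase for about two hours at 37 °C.
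4. Ionisation may differ, with variable suppression from salts. Calibrate with an authentic standard, ideally adding an isotope-labelled one. Remember that one fully modified site among ten adenosines gives only 10% of total A.
5. The gel may overestimate the intended product because side products also shift or block cleavage. Include unmodified and no-catalyst controls.

The quickest diagnosis is intact mass analysis before and after purification. If conversion is high in both, spike the standard into separate portions before digestion, before filtration and just before injection to locate the loss. Without a standard, quantify the modified and unmodified RNase T1 fragments by LC-UV instead.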